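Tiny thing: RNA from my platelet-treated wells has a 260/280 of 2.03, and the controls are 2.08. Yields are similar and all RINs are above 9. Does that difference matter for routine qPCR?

No, that difference doesn't matter. Pure RNA typically reads about 2.0 to 2.1, and a gap of 0.05 can come from small differences in pH, blanking or the reading itself. With similar yields and RINs above 9, both sets are ready for reverse transcription without further cleanup.

Use the same RNA input for every sample, typically 500 ng per 20 µL reaction, and include your usual no-RT and no-template controls. Since platelets carry some RNA of their own, including ACTB and B2M, check that your reference gene Cts stay within about half a cycle between treated and control wells.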